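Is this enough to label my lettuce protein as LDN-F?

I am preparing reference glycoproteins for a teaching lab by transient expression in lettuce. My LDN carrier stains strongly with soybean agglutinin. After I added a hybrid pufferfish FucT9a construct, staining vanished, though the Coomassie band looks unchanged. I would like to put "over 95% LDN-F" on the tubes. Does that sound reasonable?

The hybrid FucT9a is what catches my eye. In Nicotiana benthamiana it can erase lectin staining while making rather little LDN-F, because many antennae end up as fucosylated GlcNAc with no GalNAc to bind. Schistosome FucTD and FucTE erase staining too, yet deliver mainly LDN-F. Your blot cannot tell those outcomes apart, and findings from a single carrier in another plant may not transfer to lettuce.

Probe with anti-LDN-F alongside your original carrier, treating a weak band as a warning. For a number, you need mass spectrometry. Cleave the glycans off with PNGase A, tag them with anthranilic acid, and run them in negative mode with and without a β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase digest. Your original carrier's antennae should disappear.

Don't count everything that survives as LDN-F. If the core has xylose and fucose, look for single LDN-F at m/z 1860 and fucosylated GlcNAc at 1657. Divide each by the digest's total glycan signal and list both as estimates. Until then, label the tubes "lectin-negative, LDN-F content undetermined."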